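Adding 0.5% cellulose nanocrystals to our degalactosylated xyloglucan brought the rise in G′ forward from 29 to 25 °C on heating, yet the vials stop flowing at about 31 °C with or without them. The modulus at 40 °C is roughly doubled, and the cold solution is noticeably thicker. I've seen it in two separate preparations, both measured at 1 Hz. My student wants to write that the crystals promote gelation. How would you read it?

I'd read it as thickening and reinforcement, with no evidence yet of a lower gel point. The shift is reproducible, but a rise in G′ need not mark a continuous network, and your vials set at the same temperature. There are three explanations, likeliest first:

1. Xyloglucan adsorbs onto and bridges the crystals, adding elasticity while the sample can still flow. This fits the thicker cold solution.
2. The thicker sample lifts G′ above the noise sooner, or changes the onset fit. Overlay the curves on a log scale and check whether the control is measurable between 25 and 29 °C.
3. A network really forms earlier but is too weak to survive inversion.

To settle it, run sweeps from 0.01 to 1 Hz on both formulations at 1 °C steps from 23 to 33 °C, with matched holds. If tan δ becomes frequency independent at a lower temperature with crystals, your student is right. If that is ambiguous, compare low stress creep and recovery at 27 °C.

For now, your student could write: “Cellulose nanocrystals lowered the onset of the G′ rise at 1 Hz from 29 to 25 °C and roughly doubled the modulus at 40 °C, without changing the gelation temperature by vial inversion.”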